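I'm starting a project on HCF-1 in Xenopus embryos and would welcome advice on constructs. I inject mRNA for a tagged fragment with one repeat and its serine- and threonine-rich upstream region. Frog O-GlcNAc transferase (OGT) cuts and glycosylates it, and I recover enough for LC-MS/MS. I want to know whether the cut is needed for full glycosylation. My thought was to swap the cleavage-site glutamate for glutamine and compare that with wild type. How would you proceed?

Make your main control a mutant that OGT cannot dock on. In human HCF-1, the cleavage-site glutamate weakens binding to cofactor-loaded OGT. Swapping it creates a tighter site that is never cut, and upstream glycosylation declines, probably because OGT is stuck there. You could wrongly conclude that the cut is needed.

1. Align your repeat with the human one. Put alanines in place of the threonines corresponding to positions 17, 19, 21 and 22, and leave the glutamate at position 10 alone.

2. Design a second construct lacking the entire repeat. Keep your glutamine version only as a comparison for trapping.

3. Before ordering, inspect the predicted tryptic peptides. If the upstream region needs extra lysines, add them throughout the set and verify that they disturb neither cutting nor overall glycosylation.

4. Blot embryo extracts to establish that all three mutants remain intact.

5. Compare their OGT binding with wild type in the presence of UDP-GlcNAc. Using UDP or no cofactor masks the tighter binding. Test the upstream region alone too, because if it relies on the repeat to recruit OGT, the docking mutant will not isolate cleavage.

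6. Excise wild-type precursor and product as separate bands and analyze them beside the mutants. Choose one upstream peptide, and divide each glycoform's intensity by the sum over all its forms, unmodified included.

7. Read the distributions together. A drop in only the glutamine mutant points to an artifact. If the docking mutant, deletion, precursor and product look alike, the cut contributes little. If the docking mutant and deletion shift together, either lost cleavage or lost recruitment could be responsible.

The human evidence is thin and comes from overexpressed fragments, with trapping in cells inferred from binding in vitro. Treat it as a possibility in frogs, and judge any decrease against variation among your own clutches.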